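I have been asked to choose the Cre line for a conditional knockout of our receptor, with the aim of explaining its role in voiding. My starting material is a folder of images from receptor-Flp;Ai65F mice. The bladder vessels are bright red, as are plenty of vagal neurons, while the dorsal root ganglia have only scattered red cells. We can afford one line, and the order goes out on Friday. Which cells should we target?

The natural first choice is a vascular Cre, following the brightest signal. But Ai65F alone can label bladder, gut and tracheal vessels, so that signal is probably background. This caution rests on little evidence, so before ordering I will image bladders and ganglia from Flp-negative reporter littermates under identical conditions. If their vessels glow too, my images support neither adult nor embryonic vascular expression.

I also cannot dismiss the dorsal root ganglia. The cross could miss most expressing neurons there despite good vagal labeling, so I will check their transcripts directly.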